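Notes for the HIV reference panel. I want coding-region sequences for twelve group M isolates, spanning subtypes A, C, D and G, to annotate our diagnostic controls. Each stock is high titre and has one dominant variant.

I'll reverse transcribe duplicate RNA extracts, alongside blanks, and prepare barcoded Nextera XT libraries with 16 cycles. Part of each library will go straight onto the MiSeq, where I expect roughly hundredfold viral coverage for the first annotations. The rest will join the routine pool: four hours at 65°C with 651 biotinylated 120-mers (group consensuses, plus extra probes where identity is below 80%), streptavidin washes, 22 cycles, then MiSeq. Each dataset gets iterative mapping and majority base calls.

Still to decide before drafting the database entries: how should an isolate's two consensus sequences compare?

The obvious expectation is that the two sequences will be identical, or very nearly so. They come from the same library, each stock has one dominant variant, and roughly hundredfold coverage is already ample for majority calls. Capture should mainly raise the proportion of viral reads and their depth.

What could undo this is capture favouring fragments that resemble the probes, or the extra 22 cycles introducing errors. Either would have to make a different base the majority at a position.

Probes of 120 bases tolerate considerable mismatch, and the set includes extra probes for divergent regions. Two variants differing by a base or two will be captured at similar efficiency, so a minor variant has little chance of overtaking the dominant one. A poorly matched region may be recovered less well, but that lowers its depth without changing the bases read, since the sequence comes from the captured fragment. Iterative mapping also limits any pull towards the reference.

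Polymerase errors are rare and scattered among molecules. One could dominate if a position were represented by only one or two starting templates, but these high-titre stocks supply many, and they have already been copied before capture. Even a pessimistic rough estimate puts the added errors below one percent of reads at a typical site, far short of a majority.

The obvious expectation therefore holds. Each isolate's direct and captured consensus should match across the coding regions wherever both have adequate coverage, with the same subtype and annotations. An occasional difference may appear at a nearly evenly mixed site or a thinly covered edge, where I'll inspect the duplicate extracts and use an ambiguity code if warranted. I can draft one entry per isolate from the direct data and expect the captured data to confirm it.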